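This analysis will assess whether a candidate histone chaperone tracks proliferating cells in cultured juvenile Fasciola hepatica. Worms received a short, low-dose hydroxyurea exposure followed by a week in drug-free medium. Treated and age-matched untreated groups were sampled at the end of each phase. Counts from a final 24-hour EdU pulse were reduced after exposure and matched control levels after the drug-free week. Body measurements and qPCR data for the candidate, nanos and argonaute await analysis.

We will apply the usual requirement that expression falls and then rebounds. That requirement misleads when proliferation remains suppressed despite renewed body growth, as can happen after seven days at 25 mM. Here, pulse labelling returned to control levels, so proliferation has recovered and a neoblast transcript should recover with it.

At each time point, we will divide normalised expression in treated worms by that in age-matched controls. The candidate will advance to in situ co-localisation if it falls and returns alongside nanos and argonaute. Persistently low expression will count against it.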